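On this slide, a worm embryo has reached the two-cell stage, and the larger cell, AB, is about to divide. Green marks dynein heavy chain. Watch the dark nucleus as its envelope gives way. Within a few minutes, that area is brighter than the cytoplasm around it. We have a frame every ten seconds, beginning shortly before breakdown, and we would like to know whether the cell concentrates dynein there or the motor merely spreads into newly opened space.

The customary control is to divide by a size-matched dextran, but in these embryos dextran also collects in the spindle region. Suppose dynein rises 1.6-fold and dextran 1.5-fold. Your answer is about 1.07, and the effect has all but vanished. Other sizes collect on a similar schedule, so choose the chemistry first.

Start with red, nonreactive polyethylene glycol, or PEG, big enough to stay outside intact nuclei. Inject the mother's gonad and wait three hours or more. We have little evidence on why or how generally these polymers differ, so watch PEG by itself. Spindle over cytoplasm should settle around one, as it does for free GFP. Otherwise, change the label or polymer.

Now record both colors, align on PEG entry, and exclude the centrosomes. Since we lack early frames, divide each spindle mean by its concurrent cytoplasmic mean. After PEG plateaus, divide dynein's ratio by PEG's. That last step is logical but unvalidated, so show the uncorrected curve too. A result above one indicates enrichment, while specific binding remains an open question.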